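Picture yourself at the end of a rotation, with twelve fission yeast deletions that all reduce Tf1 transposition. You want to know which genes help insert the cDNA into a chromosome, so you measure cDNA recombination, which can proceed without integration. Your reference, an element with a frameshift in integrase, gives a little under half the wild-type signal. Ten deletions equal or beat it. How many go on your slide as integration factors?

Answer ten, and you may be presenting defects in expression, reverse transcription or nuclear import as defects in integration. Think about what that frameshift takes away. Catalysis goes, but so does the protein, and the protein encourages recombination on its own account. Perhaps it shields cDNA, although that has not been established. A host that fails only at insertion would still enjoy this benefit. Seeing most of your strains at or above the reference should make you question the reference.

So build several active-site mutants, and check that they make normal amounts of integrase and cannot integrate. Grow them in liquid alongside your deletions, and count recombinants per viable cell. Their average is your baseline, and you should expect about two-thirds of wild type.

Now divide each deletion by that baseline. For one that ties the frameshift, 0.45 over 0.67 is about two-thirds. A third of its expected signal is missing! Draw your line just under the baseline you measured, and drop strains whose Gag or integrase is halved or worse. Whatever survives goes on the slide, labeled as candidates.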